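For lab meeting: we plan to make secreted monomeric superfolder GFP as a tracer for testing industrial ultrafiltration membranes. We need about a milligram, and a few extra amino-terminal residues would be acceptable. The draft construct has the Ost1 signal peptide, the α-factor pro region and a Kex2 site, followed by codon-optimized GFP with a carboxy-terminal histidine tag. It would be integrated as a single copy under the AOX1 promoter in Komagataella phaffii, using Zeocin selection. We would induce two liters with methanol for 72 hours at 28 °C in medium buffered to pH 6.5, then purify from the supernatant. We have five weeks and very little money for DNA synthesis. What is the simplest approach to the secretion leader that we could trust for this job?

My first inclination is to keep the drafted leader, but I want to see where it could fail.

Superfolder GFP folds quickly, so with the ordinary α-factor signal, which acts posttranslationally, it could fold in the cytosol and stall before entering the endoplasmic reticulum. The Ost1 signal drives cotranslational entry, so the draft already deals with that.

Could I drop the pro region? Ost1 alone would be shorter and would need no Kex2 cleavage. However, the pro region promotes export from the endoplasmic reticulum, so removing it could cost yield to save very little DNA, though labs have had mixed results on whether it helps behind Ost1. It can encourage aggregation, but a soluble monomer expressed from one copy is an unlikely victim.

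What about processing? Kex2 can cut inefficiently next to a folded domain, and a Glu-Ala spacer, if present, may be incompletely trimmed. A few leftover residues are acceptable here. A retained, glycosylated pro region would matter more, because it would enlarge a tracer whose size is the point. Still, GFP's first few residues are flexible, single-copy expression limits the load on Kex2, and that much extra mass should be obvious on the normal purification gel.

Could the yield fall short? I need 1 mg from 2 L, or 0.5 mg/L recovered. Allowing for half being lost, that is 0.5 ÷ 0.5 = 1 mg/L secreted, which is modest for this host even if some GFP is diverted to the vacuole. The barrel resists proteases, and pH 6.5 should preserve it through the induction. I therefore see nothing that a leader screen would buy within five weeks.

I would build the Ost1 signal, α-factor pro region and Kex2 site exactly as drafted. I expect comfortably more than a milligram of mostly processed, fluorescent protein, and I am quite confident of meeting the target, though less sure of the exact yield.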